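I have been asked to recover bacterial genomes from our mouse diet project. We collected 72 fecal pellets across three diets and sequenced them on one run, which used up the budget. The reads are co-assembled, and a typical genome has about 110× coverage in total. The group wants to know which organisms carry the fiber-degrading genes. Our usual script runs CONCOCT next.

Dividing 110× by 72 leaves only about 1.5× per pellet. Short contigs from rare genomes will often have no reads. CONCOCT fits Gaussians to log coverage after adding pseudocounts, so it would partly be clustering noise. I would have given it 10–20 deeper samples, but the sequencing is done. I'll fit a multinomial mixture, which can benefit from having many samples.

I need raw counts x_ij for each contig i over 1 kb in each pellet j. Merging all the pellets would erase the contrasts. I'll seed K clusters by hierarchically clustering the best-counted 20% of contigs on cosine distance. Then I'll alternate memberships q_ik ∝ π_k ∏_j a_kj^x_ij, computed in logs, with weights π_k ∝ Σ_i q_ik and profiles a_kj ∝ Σ_i q_ik x_ij, normalizing each until convergence. Every contig goes to its likeliest cluster. With N contigs and likelihood L, I'll pick K to minimize −2 log L + 73K log N.

Reports of the advantage are mixed, so I'll try both binners on a simulated community at our depth, then check the real bins with single-copy genes.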